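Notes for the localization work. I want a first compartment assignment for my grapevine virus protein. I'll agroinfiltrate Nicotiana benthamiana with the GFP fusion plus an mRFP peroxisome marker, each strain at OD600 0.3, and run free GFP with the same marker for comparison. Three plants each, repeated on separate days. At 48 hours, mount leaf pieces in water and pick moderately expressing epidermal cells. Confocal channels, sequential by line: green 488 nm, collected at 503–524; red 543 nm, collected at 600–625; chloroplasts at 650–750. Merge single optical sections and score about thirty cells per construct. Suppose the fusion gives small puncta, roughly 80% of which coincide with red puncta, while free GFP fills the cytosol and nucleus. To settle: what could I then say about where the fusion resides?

The assignment rests on green and red puncta being independent signals, so could one label be showing up in the other's channel? With sequential scanning, green is recorded only under 488 nm excitation. That line excites mRFP weakly, but its emission lies well beyond the 503–524 nm window. Red is recorded under 543 nm excitation, which barely excites GFP, and 600–625 nm is far out on GFP's emission tail. Crosstalk should be negligible in both directions, particularly in moderately expressing cells.

The free GFP comparison tests this under the same conditions. If the marker leaked into green, its peroxisomes would appear as green puncta in those cells too. If GFP leaked into red, the bright nucleus and cytosol would appear red. Diffuse green alongside separate red puncta fits neither, so I can set bleed-through aside. It also shows that GFP alone does not collect in peroxisomes, which attributes the pattern to the viral portion of the fusion.

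The rest of the imaging supports real coincidence. Switching channels line by line leaves moving peroxisomes almost no time to shift, single sections avoid overlaps created by projecting different depths, and the far-red channel identifies chloroplasts. Small, sparse puncta would rarely coincide by chance, so 80% across about thirty cells, with separate plants and days, is strong agreement. The remaining fifth could include weakly marked peroxisomes or a minor pool elsewhere, and does not change the main assignment.

I could say that the GFP fusion localizes predominantly to peroxisomes in N. benthamiana epidermal cells at 48 hours, with roughly 80% of its puncta coinciding with the marker. That is a sound first compartment assignment, with membrane versus matrix left for later work.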